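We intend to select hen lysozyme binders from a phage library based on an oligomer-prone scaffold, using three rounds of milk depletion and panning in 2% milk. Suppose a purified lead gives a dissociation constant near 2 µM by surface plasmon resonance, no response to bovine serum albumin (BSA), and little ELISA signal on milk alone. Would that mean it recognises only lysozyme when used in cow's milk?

The necessary test follows from what each stage can establish.

1. A recovered clone has escaped depletion and been retained during panning. Depletion removes only some binders, and only those recognising the forms presented. Recovery therefore does not prove indifference to milk proteins.

2. Milk contains α-lactalbumin, a lysozyme homologue. Clones selected this way can bind its immobilised, calcium-depleted form about as tightly as lysozyme. Why they survive is unknown.

3. BSA is unrelated to lysozyme, and low milk background is not an established predictor of cross-reactivity. Neither control settles the question, so purified bovine α-lactalbumin must be tested directly. This is the essential addition. Record its calcium state and match it to your samples, since the calcium-loaded form might behave differently.

4. A preference is a comparison of affinities. Immobilise lysozyme, α-lactalbumin and BSA separately, and flow 0.078–10 µM binder over each. Where the curves allow, fit R = Rmax × C/(Kd + C), where R is the equilibrium response, Rmax the saturating response and C the binder concentration. Treat the dissociation constant Kd as apparent for oligomers.

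5. Calculate S = Kd(α-lactalbumin)/Kd(lysozyme). A homologue Kd near 2 µM would make S about one, meaning no discrimination. A much larger S means lysozyme is preferred. Clones from one selection can differ widely, so repeat this for every lead.

6. Binding might predate selection. Run the unselected scaffold over the same surfaces at up to 10 µM to find out.

7. Your claim concerns dissolved protein, so finish with competition on lysozyme-coated wells using homologue-free blocker. Pre-incubate subsaturating binder with buffer, soluble lysozyme, BSA or native α-lactalbumin titrated to about 100 µM. A recognised competitor occupies binder and lowers the signal. Thus, inhibition by α-lactalbumin but not BSA confirms cross-reactivity, while inhibition by lysozyme alone supports selectivity. If even lysozyme fails, suspect binding to plastic or adsorbed protein.

Keep the lead if it discriminates well enough against α-lactalbumin as found in milk. If no lead does, first try another blocker with counter-selection on purified α-lactalbumin, and measure again before claiming selectivity.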